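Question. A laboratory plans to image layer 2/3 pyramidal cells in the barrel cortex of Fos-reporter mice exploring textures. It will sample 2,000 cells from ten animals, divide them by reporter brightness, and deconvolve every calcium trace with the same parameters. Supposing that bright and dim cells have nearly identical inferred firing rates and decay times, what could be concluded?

Model answer. The groups are compared on a derived quantity with two ingredients: how often events occur, and how strongly each registers. A difference in either can mimic or cancel a difference in the other. Merged land cover maps have this problem. A low forest score may mean few trees or disagreement among the source maps, so a species in badly mapped country seems to shun forest.

Here, spiking is the tree cover and fluorescence per spike is the agreement. If bright cells register each spike weakly, a real excess of firing could vanish, however many cells are sampled.

In hippocampal CA1 slices, Fos-induced cells do give smaller transients per spike, with similar decay and intrinsic electrophysiology. Equal inferred rates in CA1 therefore suggest more, or differently patterned, firing in Fos-high cells. For cortex this is only a suspicion, but matching decays cannot dismiss it.

The laboratory should report similar inferred rates and leave true firing open. To settle it, they should image triggered spikes and bursts in neighbouring bright and dim cortical cells. If responses were linear and bright cells gave, say, 0.8 times the integrated signal per spike, equal integrated signals would imply 25% more spikes.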